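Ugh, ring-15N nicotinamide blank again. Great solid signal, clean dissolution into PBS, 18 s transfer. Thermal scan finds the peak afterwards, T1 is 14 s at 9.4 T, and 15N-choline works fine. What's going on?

Most likely you're losing the polarization at low field during transfer. Near neutral pH, nicotinamide's ring nitrogen can relax extremely fast outside the magnet, possibly through proton exchange. Your 14 s T1 would leave about a quarter of the signal, but only applies at 9.4 T. Choline's quaternary nitrogen can't protonate, so it escapes this.

Next shot, replace the PBS with 40 mM Tris and roughly 0.15 M NaOH in ordinary water, adjusted to pH 13, since the lifetime keeps improving far above the ring pKa. This may not work on every setup, so confirm the sample arrives at pH 12 to 13 and check for signal without neutralizing. If you need neutral pH, add pretitrated acid inside the magnet just before acquiring, mixing quickly and thoroughly, as this costs polarization. Rehearse the volumes first. Keep base out of the stock because it hydrolyses the amide, though little converts during transfer.

The other candidate is paramagnetic relaxation from trace metals or radical, since the ring nitrogen is much more exposed than choline's. Add 0.2 g/L EDTA, degas the medium and leave out any gadolinium. I'd make these changes together with the pH, then undo them individually once you have signal.

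Shorten the transfer too. A magnetic carrier or D2O is unlikely to rescue a neutral shot. In base you probably won't need the carrier, and D2O can shorten T1. Start acquiring before injection, with a wide window around 300 ppm, because the peak moves with pH.

If it's still blank, try added urea or unlabelled nicotinamide, which can slow low-field relaxation at high concentrations. Where the experiment allows, 15N-labelled 1-methylnicotinamide avoids ring protonation altogether.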